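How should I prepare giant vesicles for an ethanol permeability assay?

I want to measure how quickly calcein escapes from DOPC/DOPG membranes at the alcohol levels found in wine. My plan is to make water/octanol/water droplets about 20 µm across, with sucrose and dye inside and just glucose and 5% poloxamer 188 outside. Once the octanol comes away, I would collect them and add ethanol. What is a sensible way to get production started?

First find out whether your vesicles survive losing their oil. Without glycerol, nearly a whole batch can burst at that step in 5% poloxamer. The octanol detaches anyway, so seeing it leave proves little. Some labs get intact vesicles at 5%, and the disagreement is unexplained, so test your chip.

Add a membrane label and make two small batches, at 5% and 0.1% w/v, delivering the poloxamer identically. Count oil-free and oil-capped vesicles separately, since both can hold calcein. Scarce vesicles, loose oil drops and a glowing background together mean rupture.

If both batches burst, examine osmotic balance and handling. If 5% supplies enough good vesicles, keep it. If only 5% fails, adopt this whole salt-free recipe:

- Outside, use 0.1% poloxamer and 0.5 M glucose at pH 7.6, with no downstream addition.
- Inside, use 0.02% poloxamer and 0.5 M sucrose at pH 7.6.
- Dissolve 25 mg/mL 2:1 DOPG:DOPC in octanol.
- Run roughly 16 µm droplets, 1.2 times the channel height, near 1 mm/s for about 30 seconds.

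Then measure ethanol leakage only in oil-free vesicles that start out full.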